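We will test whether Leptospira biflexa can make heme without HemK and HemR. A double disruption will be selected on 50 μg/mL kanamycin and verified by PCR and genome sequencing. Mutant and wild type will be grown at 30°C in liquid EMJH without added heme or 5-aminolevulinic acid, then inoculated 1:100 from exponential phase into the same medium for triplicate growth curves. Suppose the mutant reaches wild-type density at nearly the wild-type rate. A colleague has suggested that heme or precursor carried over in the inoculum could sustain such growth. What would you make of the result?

Leptospira needs heme for its respiratory cytochromes, and a cell unable to make or import it halves its supply at every division. Growth on stored heme therefore slows within a few generations.

For the colleague's explanation to hold, the inoculum would have to supply about a hundred times its own biomass, since a 1:100 dilution requires nearly seven doublings just to regain the starting culture's density. Yet those cells had already been growing without added heme or 5-aminolevulinic acid, diluting any earlier reserve, and the transferred liquid was itself unsupplemented. A mutant living on the remainder would slow early and plateau well below the wild type. Carryover cannot reasonably account for a nearly normal rate and full yield.

With the disruption verified by PCR and sequencing, I would conclude that L. biflexa makes enough heme for nearly normal growth in EMJH at 30°C without HemK and HemR. The pair may still regulate the pathway, but it is not required for synthesis under these conditions.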